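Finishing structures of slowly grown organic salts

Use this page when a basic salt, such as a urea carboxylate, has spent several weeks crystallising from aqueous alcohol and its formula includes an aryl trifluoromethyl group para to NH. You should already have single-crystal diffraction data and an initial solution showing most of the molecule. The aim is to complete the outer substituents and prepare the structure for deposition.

1. Save the liquor, spare crystals and starting solid. Aryl CF₃ can change into COOH under these conditions. The evidence is sparse, and related sulfonate salts can remain intact, so test each sample.

2. Obtain high-resolution negative electrospray spectra of all three, washing the crystals first to remove adhering solution. A signal 23.998 Da under the expected anion points to conversion.

3. Leave out the substituent's outer atoms and inspect the difference density, since starting with restrained, split fluorines can hide a wrong assignment. Carboxyl is planar, with two peaks separated by about 123°. CF₃ shows three separated by about 106°, or a ring. Ignore the bond to the aryl ring, which is about 1.49 Å either way.

4. For carboxyl, refine both oxygens freely, place any proton using the map and hydrogen bonds, and count the cations again. Hydrolysis releases acid, so protonation may have changed.

5. Allow two CF₃ orientations only with evidence for fluorine, and a mixture only if the crystals contain both species. Extra parameters can flatter an incorrect model.

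6. Deposit the compound actually found. If you need the parent, regrow fresh material quickly in dry solvent to limit exposure to water.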